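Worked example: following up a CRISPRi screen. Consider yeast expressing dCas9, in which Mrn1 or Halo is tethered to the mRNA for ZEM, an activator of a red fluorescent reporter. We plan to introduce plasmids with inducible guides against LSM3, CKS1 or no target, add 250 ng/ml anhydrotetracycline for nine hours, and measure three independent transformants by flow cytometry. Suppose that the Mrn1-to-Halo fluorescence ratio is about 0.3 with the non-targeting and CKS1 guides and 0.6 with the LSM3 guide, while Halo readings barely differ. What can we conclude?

Tethered Mrn1 lowers reporter output to 30% of the Halo control, so the question is whether anything besides LSM3 depletion could raise that to 60%.

The plasmid and its selection impose a burden, but the non-targeting cells share it, and the CKS1 guide gives the same ratio. Leaky guide expression could start the knockdown early, but that would still be an LSM3 effect. Uninduced cultures are needed only to establish its timing.

Anhydrotetracycline, its solvent and dCas9 are present throughout, so their toxicity or background fluorescence cannot readily explain a guide-specific doubling. LSM3 depletion could slow growth, alter cell size or disturb general RNA processing, letting stable fluorescent protein accumulate. However, effects that large should also move the Halo readings, provided the reporter is within its responsive range, and they barely change.

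The result supports the conclusion that LSM3 is needed for full repression by tethered Mrn1, with knockdown weakening repression from about 3.3-fold to 1.7-fold. This fits a role for Lsm-assisted mRNA decay, without establishing direct binding or excluding an effect on Mrn1 fusion abundance. The remaining repression could reflect incomplete depletion, reporter lag or another pathway. The CKS1 guide shows no effect under these conditions, which excludes a role only if its knockdown was effective.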